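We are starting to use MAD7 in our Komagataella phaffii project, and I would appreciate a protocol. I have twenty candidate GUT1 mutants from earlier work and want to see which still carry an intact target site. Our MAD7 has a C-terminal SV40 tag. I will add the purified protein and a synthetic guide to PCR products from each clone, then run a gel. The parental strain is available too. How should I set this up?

The straightforward choice is to run the digest with the enzyme you have, and that is correct here. An SV40 tag becomes a concern when MAD7 is expressed in living K. phaffii and must reach the chromosomes. In that setting, the host's Set7 localization signal can work far better, and signals should be screened together with coding sequences. Your protein meets its DNA in a tube, so nuclear import plays no part.

1. Confirm that the guide matches the parental sequence at the site you tried to mutate. Use a 21-nucleotide spacer next to a protospacer adjacent motif beginning with three thymines.
2. Amplify several hundred base pairs around that site from every candidate and from the parent. Place the site off center so that the two fragments will separate.
3. Clean up the products, check that each gives one band, and measure their concentrations.
4. Mix MAD7 with a slight excess of guide in its recommended magnesium-containing buffer. Allow about 15 minutes at room temperature for the complex to form, using RNase-free materials.
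5. Add DNA, starting with roughly a tenfold molar excess of complex, and incubate at 37 °C for 30–60 minutes. Include parental DNA with and without guide.
6. Stop the reactions with EDTA, remove the enzyme with proteinase K, and run an agarose gel.
7. Read the controls first. Parental DNA should be cut almost completely with guide and remain whole without it. If cutting is weak, check the RNA, enzyme amount and incubation time.
8. Sequence the products that resist cutting, since the gel cannot distinguish a frameshift from an in-frame change. Some small changes still allow cleavage, so also sequence any clone that grows poorly on glycerol despite being cut.

You can begin as soon as the PCR products are ready.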